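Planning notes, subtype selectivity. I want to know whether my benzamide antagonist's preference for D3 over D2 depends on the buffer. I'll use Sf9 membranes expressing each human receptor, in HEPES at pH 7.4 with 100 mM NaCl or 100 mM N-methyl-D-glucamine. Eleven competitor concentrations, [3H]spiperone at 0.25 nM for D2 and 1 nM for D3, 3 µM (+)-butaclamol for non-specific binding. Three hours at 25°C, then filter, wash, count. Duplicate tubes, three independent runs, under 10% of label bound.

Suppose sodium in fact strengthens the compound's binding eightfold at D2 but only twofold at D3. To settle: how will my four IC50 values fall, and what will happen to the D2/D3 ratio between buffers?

Each IC50 reflects both your compound and the tracer, since IC50 = Ki × (1 + L/Kd). Your different spiperone concentrations therefore drop out when you compare buffers within one receptor, provided spiperone's Kd stays the same.

That proviso is the main risk. If sodium tightened spiperone binding, it would mask some of your compound's gain, and an unequal effect at the two receptors would distort the selectivity shift. To erase a fourfold shift, however, sodium would have to favour tracer binding at D2 over D3 by roughly fourfold or more. Spiperone is a butyrophenone whose binding is essentially insensitive to sodium, unlike that of many substituted benzamides, so this is unlikely. Saturation curves in each buffer, which you would want for calculating Ki anyway, will confirm it.

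The other differences between tubes should matter little. N-methyl-D-glucamine, as its chloride, matches ionic strength and chloride concentration. Keeping bound label under 10% limits depletion differences to far less than the effects you propose, and three hours at 25°C should bring binding close to equilibrium.

Expect both IC50 values to be lower in sodium, by about eightfold at D2 and twofold at D3. If the values in N-methyl-D-glucamine are A for D2 and B for D3, those in NaCl will be A/8 and B/2. The D2/D3 ratio will therefore fall fourfold in sodium, making the compound less D3-selective. For illustration, 160 and 4 nM would become 20 and 2 nM, taking the ratio from 40 to 10. Absolute selectivity needs conversion to Ki, because L/Kd may differ between receptors, but the fourfold change holds either way. The preference would reverse only if it was less than fourfold, in Ki terms, without sodium.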